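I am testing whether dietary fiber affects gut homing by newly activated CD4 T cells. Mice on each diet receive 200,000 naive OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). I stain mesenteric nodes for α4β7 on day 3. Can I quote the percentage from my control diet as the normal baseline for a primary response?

That baseline is probably inflated. Although competition for priming would predict less α4β7, transferring 50,000–200,000 OT-II cells gives a higher positive fraction on day 3 than transferring 5,000. The gap closes by day 5, and neither CXCR5+ frequency nor relative egress detectably shifts.

Evidence covers only one receptor and regimen, so check each diet. Transfer 5,000, 50,000 and 200,000 cells, and stain nodes on both days. Calculate the high-dose minus low-dose percentage with a confidence interval, then adopt the smallest dose that gives enough events.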